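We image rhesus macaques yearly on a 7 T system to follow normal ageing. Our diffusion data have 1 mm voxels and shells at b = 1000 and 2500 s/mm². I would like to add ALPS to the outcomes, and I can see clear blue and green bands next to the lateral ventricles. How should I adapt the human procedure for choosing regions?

Before drawing anything, darken every voxel on the colour FA map whose middle eigenvalue is more than about 1.8 times its smallest, using tensors from your b = 1000 shell. Macaques, like people, have left–right fibres threading through these bands. They add to Dxx, and hence to ALPS, long before hue or FA gives them away. If they thin with age, the index can fall for that reason alone.

The threshold comes from limited human evidence. Try it on a few animals to see that recognised crossings go dark and orderly tracts stay visible, then hold it constant across years.

With age and visit concealed, put a small region in the remaining blue and green on each side, at the level of the ventricle bodies. Scale it to fit the band, and exclude dark voxels and lesions. Shallow or minor crossings will slip through. Your higher shell lets you look for secondary left–right orientation peaks, though that check is untested.

Publish trajectories from independent conventional placement alongside these, since darkening may also exclude true perivascular signal.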